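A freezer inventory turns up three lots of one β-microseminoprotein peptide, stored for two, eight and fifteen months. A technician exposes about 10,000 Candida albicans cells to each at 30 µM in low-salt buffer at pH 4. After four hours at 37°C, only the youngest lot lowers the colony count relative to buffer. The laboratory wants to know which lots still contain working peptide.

Let B be the colony count from buffer and k the fraction that a lot would kill if uninhibited. Calcium bound to the peptide suppresses killing, even when the buffer has none added. If a fraction m of the killing is masked, the peptide tube yields

P = B × [1 − k(1 − m)].

The usual score, 1 − P/B, therefore equals k(1 − m). It is zero both for ruined peptide (k = 0) and for fully masked peptide (m = 1). Replication cannot separate them.

Premixing with equimolar EDTA, here 30 µM, pushes m toward zero. EDTA may also reduce survival to a fraction s, so it needs its own tube. Assuming independent effects, EDTA alone gives E = Bs, and the premix gives T ≈ Bs(1 − k). Dividing cancels B and s:

Recoverable percent killing = 100 × (1 − T/E).

Measure all four counts in replicate and judge each lot against fresh peptide treated identically. Calcium's role in storage loss is inferred, and m may not reach zero, so repeat failures with 60 µM EDTA in both T and E before discarding. For work that cannot tolerate a chelator, use 1 − P/B.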